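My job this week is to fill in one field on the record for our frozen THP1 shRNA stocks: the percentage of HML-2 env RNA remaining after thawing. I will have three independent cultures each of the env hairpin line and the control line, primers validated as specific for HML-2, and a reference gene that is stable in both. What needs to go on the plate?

If I were pinning a phenotype on HML-2, I would add other retrovirus families, since an env hairpin pool can lower those too in THP1 cells. But this record asks only how much env RNA remains. With specific primers and a stable reference, a drop elsewhere cannot make that number wrong.

I will subtract reference Ct from env Ct, take knockdown minus control to get ΔΔCt, and calculate 100 × 2^(−ΔΔCt). The plate gets env, the reference gene, and the usual controls lacking template or reverse transcriptase.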